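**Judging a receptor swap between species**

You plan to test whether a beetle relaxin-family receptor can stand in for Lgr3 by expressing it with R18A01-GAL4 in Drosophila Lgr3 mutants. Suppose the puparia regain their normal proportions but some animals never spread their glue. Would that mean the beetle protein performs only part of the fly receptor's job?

Rescue scores reflect the driver as well as the receptor. R18A01-GAL4, derived from Lgr3 itself, stops some otherwise normal animals from spreading glue without altering their shape. Even fly Lgr3 restores the behavior only partly with it.

Before faulting the beetle protein or raising its dose, compare larvae carrying just the driver with noncarrier siblings on each trait. If spreading suffers, replace the driver with the overlapping R48H10-GAL4, confirming that it is harmless alone. Fly Lgr3 rescues both traits completely with this line, so judge the beetle receptor against that standard.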